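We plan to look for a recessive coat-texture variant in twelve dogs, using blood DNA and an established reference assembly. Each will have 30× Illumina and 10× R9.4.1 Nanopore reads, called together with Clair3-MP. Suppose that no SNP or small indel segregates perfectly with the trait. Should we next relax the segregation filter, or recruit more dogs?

Before either, consider that you would be merging a source good enough to stand alone with a much thinner, noisier one. Where the first already gives the right answer, the second has nothing to correct, but can still contradict it. Here, a few long reads disagreeing about a repeat's length could overturn a sound Illumina genotype. One miscalled dog is enough for your filter to discard the real variant, and more dogs would mean more chances of that.

In human data, adding 10× R9.4.1 to 30× Illumina can roughly triple the error, with indels worst affected, even when the model was trained on that mix. Results differ between labs, and for dogs this is only a suspicion. Check it by calling a dog with independently established genotypes both ways at your depths, scoring SNPs and indels separately. Unless joint calling wins, repeat the segregation analysis with Illumina-only calls. If the search then points to a duplicated region, raise Nanopore depth to about 30× before trying the combination there.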